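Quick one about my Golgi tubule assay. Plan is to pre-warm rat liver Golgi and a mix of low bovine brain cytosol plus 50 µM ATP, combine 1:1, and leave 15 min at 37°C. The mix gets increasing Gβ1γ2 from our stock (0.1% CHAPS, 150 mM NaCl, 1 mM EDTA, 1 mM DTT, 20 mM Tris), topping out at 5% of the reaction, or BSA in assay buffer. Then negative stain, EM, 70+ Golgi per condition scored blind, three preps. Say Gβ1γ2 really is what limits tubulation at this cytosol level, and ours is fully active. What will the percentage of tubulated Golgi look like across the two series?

What catches my eye is that CHAPS rises with Gβ1γ2 while the BSA series has none, and detergents can bend membranes. At the top dose, though, 5% of a 0.1% stock is 0.005%, or about 80 µM. That is roughly a hundredth of its critical micelle concentration of 6–10 mM, and the Golgi never meet the undiluted stock. CHAPS partitions fairly weakly into bilayers, and cytosolic protein will bind some. I would expect it to need something nearer millimolar levels to create or destroy tubules enough to obscure a real response.

I also wonder about the rest of the stock buffer, which adds at most 7.5 mM NaCl, 1 mM Tris and 50 µM each of EDTA and DTT. EDTA matches the ATP concentration, but it would matter only if magnesium were similarly scarce, and the usual millimolar level leaves a large excess.

So, with Gβ1γ2 limiting and active, I expect the percentage of tubulated Golgi to climb with dose from the low-cytosol baseline, levelling off if another component becomes limiting within your range. The BSA series should stay roughly flat at that baseline. A stock-buffer-only point at 5% would be a cheap confirmation, and I expect it to sit with BSA.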